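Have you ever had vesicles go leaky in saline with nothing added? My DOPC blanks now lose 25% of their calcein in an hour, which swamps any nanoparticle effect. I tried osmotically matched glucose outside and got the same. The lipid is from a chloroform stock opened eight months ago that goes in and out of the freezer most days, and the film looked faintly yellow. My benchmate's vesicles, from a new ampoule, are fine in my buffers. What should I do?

Your DOPC has almost certainly oxidised, a common cause of leaky blanks. Eight months of repeated opening and a yellow film both fit, and your benchmate's result clears the buffers. Discard the stock and use a fresh ampoule.

Split it into single-use glass vials with PTFE-lined caps and store them under argon or nitrogen, in the dark at −20 °C. Let each reach room temperature before opening. The film should be colourless, and blanks should lose only a few percent an hour.

If fresh lipid still leaks, make a batch alongside your benchmate using their chloroform and calcein, dry the film under vacuum for at least two hours, and rinse any detergent from the extruder and cuvettes. Repeat recent nanoparticle runs too, since oxidised membranes can respond differently.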